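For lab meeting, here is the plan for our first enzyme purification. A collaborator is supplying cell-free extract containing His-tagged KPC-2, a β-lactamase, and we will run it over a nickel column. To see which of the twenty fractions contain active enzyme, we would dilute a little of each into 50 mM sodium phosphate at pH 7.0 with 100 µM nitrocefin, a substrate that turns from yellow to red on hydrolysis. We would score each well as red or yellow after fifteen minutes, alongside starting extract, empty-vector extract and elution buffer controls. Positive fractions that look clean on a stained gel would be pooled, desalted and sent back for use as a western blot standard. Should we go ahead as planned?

The first thing that could turn a well red without KPC-2 is the eluent. Nickel columns are normally eluted with imidazole, which is a nucleophile and can open a reactive β-lactam such as nitrocefin. However, you are diluting a little of each fraction into neutral buffer and reading after only fifteen minutes, and your elution buffer control would reveal any meaningful background. Traces of leached nickel are unlikely to matter either, since KPC-2 uses an active-site serine and needs no metal.

The extract could also bring a second β-lactamase, either from the host or from an ampicillin resistance marker on the plasmid. The empty-vector extract tests for that. Even if it went red, an untagged enzyme should mostly leave in the flow-through and washes, and it would be unlikely to supply a dominant band of the expected size in the eluate.

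Then there is the sensitivity of nitrocefin itself. Very little enzyme can turn a well fully red, so the tail of the peak may look just like its centre. That would spoil a comparison of yields or specific activities, but you are only asking where active enzyme is present, and the stained gel decides which of those fractions are worth pooling. A false negative from the buffer is improbable, because phosphate at pH 7.0 is a routine medium for this assay and the starting extract will show that the substrate works.

Finally, I considered whether anything carried through could harm the product. Desalting removes the imidazole, the nitrocefin touches only the aliquots you test, and a western standard need not retain its activity. The His tag will make it run slightly above untagged KPC-2, which is normal for a recombinant standard.

None of these possibilities threatens what you want from the preparation. Nickel binding, β-lactamase activity and a clean band together give good evidence of identity, and the controls already cover the plausible sources of misleading colour. I am confident that you should go ahead as planned.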